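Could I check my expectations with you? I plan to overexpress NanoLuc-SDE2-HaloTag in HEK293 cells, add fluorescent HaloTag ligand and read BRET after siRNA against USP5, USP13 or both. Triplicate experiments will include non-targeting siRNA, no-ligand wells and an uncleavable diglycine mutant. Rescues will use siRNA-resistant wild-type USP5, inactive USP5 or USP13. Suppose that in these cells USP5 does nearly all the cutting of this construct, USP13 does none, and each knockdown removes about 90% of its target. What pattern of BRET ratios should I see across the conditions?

Cleavage separates NanoLuc from HaloTag, so BRET should rise with the fraction of reporter left intact. Tags and overexpression could make processing differ from that of native SDE2, but you have stipulated that USP5 cuts this construct. That concern limits extrapolation to the endogenous protein without changing your prediction.

The remaining 10% of USP5 matters more, because it will keep cutting. In a rough steady-state model, a reporter that is normally 90% cleaved would still be about half cleaved after knockdown. Only a very large excess of enzyme capacity would hide the effect, and an overexpressed substrate makes that less likely.

After subtracting the no-ligand background, you should see low ratios with non-targeting siRNA and the same with USP13 siRNA. USP5 knockdown should raise the ratio, and the double knockdown should match it. The diglycine mutant should be highest and unaffected by either siRNA, with USP5 knockdown probably falling short of it. Resistant wild-type USP5 should return the ratio to baseline or slightly below, whereas USP13 and inactive USP5 should leave it elevated. Inactive USP5 might even push it a little higher by shielding reporter from the residual enzyme.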